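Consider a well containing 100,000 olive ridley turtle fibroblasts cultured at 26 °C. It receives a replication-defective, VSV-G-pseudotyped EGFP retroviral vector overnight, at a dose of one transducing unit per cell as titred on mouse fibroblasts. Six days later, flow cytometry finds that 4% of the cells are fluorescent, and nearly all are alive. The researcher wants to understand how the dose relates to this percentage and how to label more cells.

A cell becomes stably fluorescent only when a vector completes entry, reverse transcription and integration, and overall success depends on the temperature during infection. With dose m and relative success s(T), Poisson statistics give a positive fraction p = 1 − exp(−m·s(T)). Here s is only about 0.04. Infecting at 26 °C keeps s low, but integrated genes persist after cooling, so warmth is needed only briefly. Therefore, infect at 37 °C for 12–20 hours, change the medium, and return to 26 °C. Evidence is sparse, so check yield and survival in matched wells at 26, 30 and 37 °C.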